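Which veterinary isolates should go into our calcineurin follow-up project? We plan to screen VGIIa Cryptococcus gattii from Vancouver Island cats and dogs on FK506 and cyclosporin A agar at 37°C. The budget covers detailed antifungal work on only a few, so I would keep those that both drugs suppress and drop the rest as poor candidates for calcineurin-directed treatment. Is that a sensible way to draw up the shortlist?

**Best answer:** Sorting by inhibitor plates is the usual shortcut, but it treats tolerance of a drug as independence from its target. Most VGIIa isolates tolerate both compounds on agar at 37°C, so you could discard nearly everything. One such strain is known to grow clearly worse there when its calcineurin catalytic subunit is deleted, although the drugs hinder it only modestly. The contrast is sharper with FK506 than with cyclosporin A.

Whether your isolates share this needs testing. Take a few tolerant ones and a sensitive control, and make two independent deletion mutants of each. Spot fivefold dilutions beside the parents on YPD, with and without the drugs, for 48 hours at 24°C and 37°C. Then compare them in shaken YPD at both temperatures for 96 hours. You need both results, because that strain's mutants outgrow those of sensitive strains on warm agar but are about equally impaired in liquid.

Shortlist isolates whose mutants show a defect in either setting, and keep the untested tolerant ones in reserve.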